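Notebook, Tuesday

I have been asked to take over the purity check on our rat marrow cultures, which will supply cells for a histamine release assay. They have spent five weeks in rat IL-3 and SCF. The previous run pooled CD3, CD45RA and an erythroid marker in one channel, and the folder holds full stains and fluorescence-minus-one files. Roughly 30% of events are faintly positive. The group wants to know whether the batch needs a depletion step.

A quick reading would declare 30% contamination and send us off depleting cells that may not exist. These flasks should be full of mast cells, and those can hold antibodies regardless of specificity, even with Fc receptors blocked. The minus-one (FMO) files cannot show this, since the pooled antibodies were never added.

I need a new stain. Beside the full panel and FMO, I will run the panel with isotype controls standing in for the three markers, matching dye and concentration. All three tubes get heparin during Fc blocking, at the smallest dose that brings the isotypes near the FMO while sparing real staining in fresh rat marrow. My cutoff goes above the faint isotype population, perhaps at the 99.5th percentile. Only staining beyond that counts toward contamination.

I am borrowing from qualitative mouse observations, so I must test this in rat. Using the FMO cutoff, I will calculate the artifact as isotype percent positive minus FMO percent positive. Those events should carry FcεRIα and be more numerous in an extra isotype tube without heparin.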